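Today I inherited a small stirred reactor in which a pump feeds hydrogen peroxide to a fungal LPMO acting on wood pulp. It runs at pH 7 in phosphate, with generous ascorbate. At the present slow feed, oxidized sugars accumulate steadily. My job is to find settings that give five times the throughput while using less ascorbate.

The steady accumulation probably just reflects the pump rate, so I can't extrapolate from it. Faster feeding demands more frequent copper reduction, just as I am removing reductant. Phosphate could make that about tenfold slower and also accelerate enzyme inactivation. This rests on very few enzymes, so I need a MOPS reactor alongside, at identical pH and temperature.

First I'll get k_red in each buffer, as the slope of observed rate constant versus ascorbate in anaerobic stopped-flow fluorescence. I want k_red × [ascorbate] well above v/n, with v my target turnover per enzyme and n the cleavages per reduction. Twenty is a starting guess for n, but inaccessible pulp could make it smaller. With ample margin, slower reduction should cost little.

Next I'll measure initial rates after a 50–100 µM peroxide pulse, so the pump isn't setting the answer.

Finally I'll run both reactors at the target feed with a peroxide electrode. If peroxide builds up, I'll check that ascorbate remains and add enzyme. Recovery would indicate inactivation. Matching initial rates won't excuse skipping this lifetime test.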